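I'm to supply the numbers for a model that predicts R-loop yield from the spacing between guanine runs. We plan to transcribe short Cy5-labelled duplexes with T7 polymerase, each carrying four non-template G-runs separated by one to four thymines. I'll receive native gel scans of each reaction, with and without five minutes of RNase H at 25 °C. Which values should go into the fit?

These gels arise when transcription leaves two shifted R-loop species. The faster, containing a DNA G-quadruplex, partly survives mild RNase H, especially with short loops, so fitting only digestible signal could distort my spacing trend.

I'll request identifying controls: ITP replacing GTP prevents both bands, 7-deaza-GTP suppresses only the slower, and a quadruplex-only marker runs below both. Labs' results differ, so I'll check our digest alongside 15 to 30 minutes at 37 °C. Unless ours clears both bands, I'll fit undigested-lane values: 100 × (faster + slower) / total lane DNA signal.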